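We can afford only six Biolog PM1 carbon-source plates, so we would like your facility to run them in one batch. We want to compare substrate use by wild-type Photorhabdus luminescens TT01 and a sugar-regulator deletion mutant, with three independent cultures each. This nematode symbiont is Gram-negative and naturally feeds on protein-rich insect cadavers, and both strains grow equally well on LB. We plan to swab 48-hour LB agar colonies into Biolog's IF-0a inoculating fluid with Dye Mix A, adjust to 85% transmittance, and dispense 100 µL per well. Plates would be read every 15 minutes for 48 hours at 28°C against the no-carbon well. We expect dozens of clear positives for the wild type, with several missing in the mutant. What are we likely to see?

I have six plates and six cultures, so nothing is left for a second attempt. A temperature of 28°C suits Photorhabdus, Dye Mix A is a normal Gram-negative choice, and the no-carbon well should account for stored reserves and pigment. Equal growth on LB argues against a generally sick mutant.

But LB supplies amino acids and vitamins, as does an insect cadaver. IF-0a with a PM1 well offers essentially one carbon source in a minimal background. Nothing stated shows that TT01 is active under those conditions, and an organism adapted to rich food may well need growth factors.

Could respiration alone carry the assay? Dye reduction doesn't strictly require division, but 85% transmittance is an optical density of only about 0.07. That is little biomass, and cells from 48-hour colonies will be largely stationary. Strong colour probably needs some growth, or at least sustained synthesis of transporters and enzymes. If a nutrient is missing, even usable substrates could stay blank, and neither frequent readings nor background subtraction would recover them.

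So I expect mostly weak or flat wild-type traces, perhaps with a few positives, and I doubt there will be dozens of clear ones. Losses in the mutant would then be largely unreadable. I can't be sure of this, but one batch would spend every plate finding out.

A cheap pilot would help, provided it varies the right thing. So far I have treated IF-0a as merely lacking nutrients, yet I have no evidence that it is harmless to TT01. If it interferes with respiration, more cells or richer supplements might still fail, and I would wrongly blame the organism's diet. Only a second base fluid separates those explanations.

The stated facts take me no further, and the rest comes from a small amount of experimental data on Photorhabdus. IF-0a is described as inhibitory, for reasons not established, and the cells need organic nitrogen. A modified M9 with a trace of amino acids supports the assay.

I'll make that base with 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8. I'll give both it and IF-0a 0.05% Casamino Acids and 1× Dye Mix A, then compare equal wild-type inocula with and without 20 mM mannose in an ordinary microplate. The sugar-free wells will show whether the amino acids alone produce too much colour. I expect M9 to give the clearer response, and once that is confirmed I'll use it for the whole PM1 batch.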